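An assay that asks for more than the event of interest will call some real events negative. Today's reading concerned E. coli contained by dependence on a supplied wall ingredient. Escape mutants are counted as colonies, but ordinary agar reveals fewer than protective medium does, probably because weak-walled escapees burst. They have escaped, yet fail the separate test of growing on that plate, so containment looks better than it is.

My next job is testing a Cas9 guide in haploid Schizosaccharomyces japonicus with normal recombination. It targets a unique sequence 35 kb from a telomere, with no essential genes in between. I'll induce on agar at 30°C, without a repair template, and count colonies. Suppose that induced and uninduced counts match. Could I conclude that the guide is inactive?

I too would be demanding a second event, and would miss any first event that lacked it. The bacterium must escape and then grow, while my cell must be cut and then die. The error would again be an undercount, costing me a good guide. A different agar is no remedy here, though, because my concern is chromosome position.

In recombination-proficient S. pombe, a break near a dispensable end can heal in virtually every cell. Degradation runs inward, by about 19 kb at one locus, to a repeat that recombines to capture a new end. In S. japonicus this is only a suspicion, but it prevents me from calling the guide inactive.

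I'll search inward to the first essential gene for repeats shared with chromosome ends, and measure cutting in the first hours by qPCR against an uncut locus. Efficient cutting with normal plating would disqualify survival as my readout. I would then move the target to an internal site, or score PCR-confirmed loss of a distal marker.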